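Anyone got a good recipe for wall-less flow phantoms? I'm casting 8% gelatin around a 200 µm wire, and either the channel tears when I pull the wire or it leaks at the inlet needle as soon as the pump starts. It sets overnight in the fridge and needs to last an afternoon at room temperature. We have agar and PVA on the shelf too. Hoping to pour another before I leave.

I'd go to 12 to 15% gelatin tonight and cast the needles in place. Your 8% is weak at room temperature, and needles inserted afterwards rarely seal.

- Soak the gelatin (ideally 300 bloom) in cold water for 15 minutes, dissolve at 50 °C and let the bubbles clear.
- Glue blunt 25G needles through opposite mold walls, reaching 15 mm inside. Roughen the shafts and add an epoxy collar for the gel to grip.
- Thread a straight, burr-free wire through both, tension it, pour at about 35 °C and refrigerate covered.
- Tomorrow, twist the wire free while the gel is cold and draw it slowly through the outlet needle.
- Prime gently with the outlet open, then start at 5 µL/min. Just 19 µL/min gives a mean velocity of 10 mm/s.

If it still leaks, push dyed water through. Dye that stops partway indicates a blockage, while dye creeping back along the needle despite good outflow indicates a poor seal. Dry the spot where it emerges and add cyanoacrylate.

Pour a spare, and image both in their molds. If your room exceeds about 25 °C or tearing persists, use 10% PVA, dissolved at 90 °C and given two freeze-thaw cycles (12 hours each way) with the wire in. It is much tougher, whereas agar tends to crack around needles.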